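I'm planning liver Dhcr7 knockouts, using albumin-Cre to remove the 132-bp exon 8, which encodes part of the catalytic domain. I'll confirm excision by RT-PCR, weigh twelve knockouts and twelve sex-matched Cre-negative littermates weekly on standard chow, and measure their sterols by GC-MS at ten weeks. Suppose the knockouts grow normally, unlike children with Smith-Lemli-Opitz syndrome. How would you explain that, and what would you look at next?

My first thought is whether the enzyme would really be gone. Since 132 is divisible by three, joining exon 7 to exon 9 keeps the reading frame, and the transcript should survive and encode a protein lacking 44 amino acids. For that to explain normal growth, though, the shortened protein would have to fold and reduce sterols at a useful rate. DHCR7 crosses the membrane many times, even single substitutions can cripple it, and you are removing a substantial piece of its catalytic domain. I would expect it to be inactive, and your GC-MS will show the block directly as a large rise in the liver ratio of 7-dehydrocholesterol to cholesterol.

The more important difference is where and when the enzyme is lost. Children with Smith-Lemli-Opitz syndrome are deficient in every tissue from conception. Albumin-Cre acts in hepatocytes, beginning in fetal life and becoming essentially complete only in the weeks after birth, so early development proceeds with normal synthesis. The brain makes its own cholesterol behind the blood-brain barrier and keeps its enzyme, as do the intestine, adrenals, bone and muscle. Milk supplies cholesterol until weaning, and although chow contains little, other tissues can meet their own needs and send some to the liver in lipoproteins.

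I would therefore compare sterols in liver, plasma and brain, expecting 7-dehydrocholesterol to accumulate in the first two while the brain stays essentially normal. Liver histology, plasma ALT, bile acids and SREBP-2 target genes would then show whether the liver is stressed or compensating.

Normal growth would most likely mean that hepatocyte DHCR7 is dispensable for growth when the rest of the body can make cholesterol. It would point to loss in other tissues, or earlier in development, as the source of the children's growth failure, and a neural or early whole-body deletion is how I would test that next.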